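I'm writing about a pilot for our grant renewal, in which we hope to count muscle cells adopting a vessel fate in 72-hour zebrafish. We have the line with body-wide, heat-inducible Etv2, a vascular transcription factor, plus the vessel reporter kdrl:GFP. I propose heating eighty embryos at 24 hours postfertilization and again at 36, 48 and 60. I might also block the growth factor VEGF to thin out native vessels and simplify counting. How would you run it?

Above all, drop the three later shocks. Your line shows reporter-positive fibers at 72 hours after one induction and none after four spaced as you propose. Four also cause swelling around the heart and reduce the reporter in native vessels, so the pilot would make a working system look like a failure.

Collect a tightly timed clutch. At 24 hours, give it 30 minutes at 38.5°C, then hold it at 28.5°C. Heat siblings without inducible Etv2 alongside it as your baseline. Be punctual, because the muscle loses its responsiveness by roughly 30 hours.

Leave out the VEGF blocker, as converted cells need that signal to survive and mature. Use confocal stacks to tell them from native vessels, and count green cells outside those vessels even if they have lost their fiber shape.

Describe the expected conversion as partial in your renewal, and anticipate some damaged native sprouts, which even one body-wide pulse causes. Put all eighty embryos on the one-shock schedule in ordinary medium.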